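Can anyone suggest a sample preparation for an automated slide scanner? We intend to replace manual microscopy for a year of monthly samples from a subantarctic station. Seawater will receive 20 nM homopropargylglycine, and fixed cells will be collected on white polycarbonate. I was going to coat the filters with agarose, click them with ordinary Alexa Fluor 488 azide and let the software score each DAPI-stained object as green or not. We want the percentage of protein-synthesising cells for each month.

Change the dye kit before anything else. In Southern Ocean communities, ordinary azide reveals roughly half as many active cells as picolyl azide with copper protectant. A scanner depends on the same staining as a manual microscope, so it would inherit the undercount.

Skip the agarose, which doubles background in aged seawater when applied before the click. Incubate bare wedges in 300 µl of complete kit mixture, with 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper), for 30 minutes at room temperature in the dark.

After washing, dry them cell-side down on slides coated with 3% gelatine and peel off the membranes. Expect around a third of the background on glass. Compare cell counts before and after transfer, and inspect the peeled filters, because fragments could inflate the scanner's totals.

Turn off auto-exposure and include controls killed before the label was added. Have the software score at least 800 DAPI-stained cells per replicate, using a cutoff that leaves fewer than 2% of killed cells positive.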